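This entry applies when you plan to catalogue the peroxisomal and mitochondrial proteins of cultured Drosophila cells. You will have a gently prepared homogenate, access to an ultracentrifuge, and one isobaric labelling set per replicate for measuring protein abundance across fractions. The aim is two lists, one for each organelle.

1. Pilot finely stepped differential centrifugation first. In one gently lysed human line it separates this pair better than 8–18% iodixanol, although that gradient distinguishes them and resolves more overall.
2. Blot all fractions for peroxisomal, mitochondrial, endoplasmic reticulum, lysosomal and endosomal markers. The advantage is unestablished in fly cells, and laboratories' results differ: pelleting followed by denser iodixanol works well in mouse liver.
3. Start labelling if both organelles reproducibly stand apart from each other and the rest. Otherwise, pilot the liver approach, because overlapping profiles cannot support separate lists.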